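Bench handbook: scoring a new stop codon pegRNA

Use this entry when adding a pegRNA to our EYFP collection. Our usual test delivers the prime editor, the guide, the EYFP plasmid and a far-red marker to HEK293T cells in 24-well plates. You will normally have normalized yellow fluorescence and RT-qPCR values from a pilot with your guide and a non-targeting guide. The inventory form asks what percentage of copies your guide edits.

1. Repeat the pilot, adding your pegRNA with H840A nickase lacking reverse transcriptase, because targeting alone can dim EYFP without editing it.
2. Record background as one minus the nickase-to-non-targeting signal ratio, because the pilot comparison would count that loss as editing.
3. Keep this control even when RT-qPCR is flat, since the dimming needs no decrease in mRNA.
4. Deep-sequence the target at about 48 hours, and enter the percentage of aligned reads bearing exactly your edit, because fluorescence loss tends to run above true efficiency.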